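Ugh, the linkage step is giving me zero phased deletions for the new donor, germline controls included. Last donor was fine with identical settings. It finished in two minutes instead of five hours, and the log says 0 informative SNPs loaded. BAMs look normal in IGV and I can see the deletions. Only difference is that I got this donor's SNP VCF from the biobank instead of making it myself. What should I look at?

It's most likely a chromosome naming mismatch, such as "1" in the biobank VCF and "chr1" in your BAMs. Compare `samtools view -H` on a BAM with the VCF's header and first few records, keeping the last donor's VCF alongside, and check these in order:

1. If only the names differ, fix them with `bcftools annotate --rename-chrs`, then bgzip and reindex.
2. If chromosome lengths differ, so does the build, and you need to lift over or call again. Chromosome 1 is 249,250,621 bases in GRCh37 and 248,956,422 in GRCh38. Check this even if renaming gets SNPs loading.
3. If `bcftools query -l` shows an unexpected ID or several samples, extract your donor and rename it to match your configuration.
4. If DP, GQ or AD is missing, or FILTER is "." where you require PASS, your filters may be dropping everything. A script expecting "0/1" can also miss phased "0|1" genotypes.

If you have this donor's bulk BAM, I'd simply call the SNPs as you did last time. That keeps donors comparable, especially if the biobank file came from an array, which would leave far fewer sites to phase against. Test one chromosome and confirm that the germline controls return before starting the five-hour run.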